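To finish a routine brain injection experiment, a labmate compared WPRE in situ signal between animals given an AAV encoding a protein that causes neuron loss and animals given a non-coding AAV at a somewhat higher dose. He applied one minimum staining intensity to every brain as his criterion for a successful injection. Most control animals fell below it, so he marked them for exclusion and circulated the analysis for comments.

Restore those controls and judge delivery by spread. Across serial sections, outline where labeled cells occur, counting isolated puncta, and calculate the fraction of the target inside that outline. For quantitative confirmation, measure tissue vector DNA before degeneration starts. Your cutoff penalizes non-coding RNA, which tends to stay punctate while coding RNA fills cells, probably because of nuclear retention or faster decay. Expect paler controls even with their higher dose and the other group's neuron loss. Evidence is limited, so inspect your slides closely for puncta throughout the target.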